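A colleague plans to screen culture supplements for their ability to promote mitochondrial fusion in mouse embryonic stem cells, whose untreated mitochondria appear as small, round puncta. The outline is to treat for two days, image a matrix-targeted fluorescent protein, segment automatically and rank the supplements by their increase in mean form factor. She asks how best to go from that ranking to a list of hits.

These scores come from outlines that the software draws around connected bright pixels, each converted to perimeter²/(4π × area). Round puncta score near the minimum of 1. A punctum scores higher if it lengthens, but also if it buds or blurs into a neighbor, so the ranking could mix fusion with fission and crowding. This ambiguity holds for any dot-like baseline, human GM-CSF macrophages being one example. Which shapes your supplements produce in stem cells needs checking.

Confirm that untreated wells score near 1, and if so, label the ranking "reduced circularity." For each candidate, compare object length and area with controls imaged that day. Then have someone view the highest-scoring objects with the well identities hidden. Longer, smooth tubules support elongation, while small buds or dumbbells among smaller fragments support fission. Vary the threshold too. Clumps that come apart suggest optical merging, although thin bud necks can also separate.

Send unclear candidates for live imaging or same-day electron microscopy, and advance those with longer, smooth tubules as elongation hits.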